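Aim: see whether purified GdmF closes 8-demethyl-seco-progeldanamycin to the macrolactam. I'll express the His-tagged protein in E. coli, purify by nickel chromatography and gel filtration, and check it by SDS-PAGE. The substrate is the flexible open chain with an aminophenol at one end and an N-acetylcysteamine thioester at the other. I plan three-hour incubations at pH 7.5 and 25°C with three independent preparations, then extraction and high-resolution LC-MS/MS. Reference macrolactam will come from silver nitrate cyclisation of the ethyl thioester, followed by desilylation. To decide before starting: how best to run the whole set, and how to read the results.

A false positive would mean that something other than GdmF produced the macrolactam signal, which neither a clean gel nor agreement among preparations would reveal. Spontaneous cyclisation is one candidate. However, an aromatic amine is a weak nucleophile, the thioester is only mildly activated, and closing a large ring from a flexible chain is entropically costly. The reference synthesis needs silver activation. Appreciable closure in three hours at pH 7.5 and 25°C is therefore unlikely, and slow hydrolysis is the more probable background reaction.

A second candidate arises in the mass spectrometer. The substrate can lose N-acetylcysteamine, and the hydrolysed acid can lose water, giving ions with the macrolactam's exact mass. This is plausible, but those ions would elute with their parent compounds, so chromatography against the reference should distinguish them.

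The plan is sound. Run all three preparations together with the reference and one enzyme-free incubation to confirm the low background. Monitor substrate, seco-acid and macrolactam. An enzyme-dependent peak matching the reference in retention time, exact mass and fragmentation shows that GdmF closes the ring. Increased seco-acid alone indicates hydrolysis, while unchanged substrate means no detectable activity on this surrogate under these conditions.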